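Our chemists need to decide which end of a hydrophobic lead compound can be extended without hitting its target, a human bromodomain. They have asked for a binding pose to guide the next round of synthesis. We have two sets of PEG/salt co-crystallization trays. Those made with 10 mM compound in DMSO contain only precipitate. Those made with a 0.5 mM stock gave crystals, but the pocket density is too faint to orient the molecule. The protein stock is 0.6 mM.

A reliable pose requires well-occupied sites, so begin with what each drop contains. Starting concentration equals stock concentration times added volume divided by total volume. Combining 1 µl protein, 1 µl reservoir and 0.2 µl ligand gives 0.27 mM protein.

The weak stock supplies 0.045 mM ligand, enough for at most a sixth of the protein, so faint density is expected. The strong stock supplies 0.9 mM, but its DMSO falls to 9%, probably too little to keep the compound dissolved. The precipitate can then prevent crystal growth.

It follows that we should keep the high dose and find a solvent that still works after dilution. A surfactant may do so by forming micelles. Dissolve the dry lead at 10 mM in 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 and 5 mM Tris-HCl pH 8.0, and use 0.2 µl per 2 µl drop.

This formulation has little evidence behind it, so compare it with DMSO, including drops lacking protein and drops lacking ligand. Since micelles may reduce free ligand, give the chemists a pose only when an omit map supports it.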